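Ninety minutes in formalin makes a rat's retina firm enough to lift cleanly from the pigment beneath. An analyst measuring drugs might avoid that bath for fear of leaching, and accept a messier fresh dissection. Yet pigmented eyes can lose remarkably little drug, for reasons that remain unsettled.

A microbiologist might similarly refuse to digest away host DNA in ethanol-preserved milk, expecting the damaged bacteria to lose theirs too. Enough bacterial DNA can survive for sensitive detection, again without a known explanation. Both workers would accept a poorer method to avoid a loss they had never measured.

**Exercise**

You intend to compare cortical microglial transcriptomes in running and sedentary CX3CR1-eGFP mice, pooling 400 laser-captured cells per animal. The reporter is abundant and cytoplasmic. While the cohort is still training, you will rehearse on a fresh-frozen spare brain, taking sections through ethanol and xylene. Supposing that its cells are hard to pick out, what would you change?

**Solution**

The decision concerns a plentiful marker facing a treatment that looks certain to remove it. The eGFP corresponds to the drug and the bacterial DNA, and dehydration to the bath and the digestion. The costly precaution would be paraformaldehyde, which reduces RNA yield and quality in samples already tiny.

The match is incomplete, because fresh-frozen brain usually does fluoresce weakly. The error lies in concluding that every unfixed brain must. Which preparation works has to be learned from this tissue itself.

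Soluble eGFP remains visible without aldehydes when the brain receives sucrose before freezing, perhaps because less leaks from damaged cells. Start with a new animal, perfusing 20 ml of PBS followed by 20 ml of 20% sucrose. Immerse the brain in 30% sucrose overnight, freeze in −40 °C isopentane, and cut at 8 µm. Take slides directly from the freezer into 70% ethanol, complete the dehydration, and vacuum-dry for at least an hour. Proceed with the cohort once dry cells are identifiable and leftover tissue gives an RNA integrity number above 8.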